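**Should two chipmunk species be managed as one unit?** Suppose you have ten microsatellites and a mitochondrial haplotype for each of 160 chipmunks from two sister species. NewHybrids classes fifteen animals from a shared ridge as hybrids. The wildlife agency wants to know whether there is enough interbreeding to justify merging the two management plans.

Verify the fifteen first. A small panel can label pure animals as hybrids, enough to suggest a hybrid zone where none exists.

Simulate pure, F1, F2 and backcross genotypes from references away from the ridge, and analyze them with your settings. Accept interbreeding if pure genotypes are rarely miscalled, simulated hybrids are recovered, and the ridge's hybrid rate stays far above the false rate as you vary which animals are included. Otherwise, retype suspects and both species' references at thousands of SNPs. Meanwhile, report the hybrids as putative and postpone the merger.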